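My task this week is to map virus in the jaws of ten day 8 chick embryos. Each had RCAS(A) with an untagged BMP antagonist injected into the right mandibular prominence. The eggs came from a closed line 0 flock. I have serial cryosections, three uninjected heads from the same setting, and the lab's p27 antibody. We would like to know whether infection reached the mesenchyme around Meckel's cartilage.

Before trusting p27, I should ask whether these embryos could make it themselves. In ordinary flocks, SPF ones included, endogenous subgroup E proviruses often give patches of Gag that look like infection. They vary among embryos, so a few blank controls prove little, and one has to map the vector's envelope instead.

These eggs are line 0, however, which was bred to lack those loci. The source of the misleading signal is absent, so Gag is a suitable marker and I have no need for an envelope antiserum or probe.

I will stain every fifth section through each jaw for p27, with a nuclear counterstain. The uninjected heads and a secondary-only slide will show ordinary background, and a known infected section will show that the antibody works. Keeping the exposure constant, I will outline the positive areas and record for each embryo whether they include the mesenchyme beside the cartilage. I will read those areas as infected, then check the antagonist's transcript on neighboring sections before attributing any jaw defect to it.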